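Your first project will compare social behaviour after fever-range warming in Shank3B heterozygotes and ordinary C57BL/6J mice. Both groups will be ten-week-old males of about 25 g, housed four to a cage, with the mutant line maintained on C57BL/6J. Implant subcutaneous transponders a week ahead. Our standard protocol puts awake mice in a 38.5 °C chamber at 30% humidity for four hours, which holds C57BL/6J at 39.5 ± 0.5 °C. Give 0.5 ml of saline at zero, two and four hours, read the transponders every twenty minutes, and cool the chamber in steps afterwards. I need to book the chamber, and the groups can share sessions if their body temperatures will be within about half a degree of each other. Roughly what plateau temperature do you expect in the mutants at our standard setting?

At 38.5 °C a mouse can lose very little heat to the air, so its plateau depends mainly on how much heat it makes and how much water it evaporates. To predict a different temperature in the mutants, we would need a reason for one of those to change appreciably.

Size, age, sex and background are matched, as are housing and saline, so we have no obvious difference in heat balance or hydration. Shank3B mutants can be less active or more anxious, which could shift heat production, but those traits are generally milder in heterozygotes, and heat tends to quieten mice of either genotype. Overgrooming deserves a thought, because mice cool themselves by spreading saliva. However, severe grooming and fur loss are mainly features of homozygotes, and repetitive grooming need not wet the coat enough to matter. Altered sensory responses might affect where a mouse chooses to sit, but a uniformly warm chamber offers no cooler place to choose. We are also imposing heat from outside, so any difference in the immune response that generates a true fever has little bearing.

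We should also ask whether the transponders could make unequal temperatures look equal. They report the tissue under the skin, which depends on both blood flow and the surrounding air. In a cool room, a difference in skin perfusion could mislead us. Here the air is only about a degree below body temperature and the skin vessels should be dilated in both groups, so subcutaneous readings should follow the core closely. A week of recovery also makes implant inflammation an unlikely source of bias.

None of this gives us grounds to shift the forecast. I expect the heterozygotes to plateau at about 39.5 °C, with most animals between 39 and 40 °C and the group mean within half a degree of the controls. I am fairly confident, although this is an inference from their physiology, and the scheduled readings will test it in the first run. Let's book shared sessions at the standard setting.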